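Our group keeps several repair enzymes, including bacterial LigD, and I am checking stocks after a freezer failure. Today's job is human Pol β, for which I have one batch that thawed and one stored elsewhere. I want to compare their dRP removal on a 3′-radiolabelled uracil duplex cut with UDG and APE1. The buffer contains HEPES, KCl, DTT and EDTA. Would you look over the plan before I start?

Your plan is suitable as written. An EDTA buffer without nucleotides causes trouble when an enzyme must fill the one-nucleotide gap before releasing dRP, as Bacillus subtilis LigD does. Both of today's samples are Pol β, which acts directly on the gapped intermediate and needs neither metal nor synthesis to do so.

Prepare one batch of cut DNA shortly before use, because dRP is lost spontaneously. Dilute the two stocks to equal protein concentrations and run a short dilution series of each for the same time at the same temperature. Include a matched tube without Pol β. Stop on ice with 100 mM fresh NaBH₄ to stabilise the remaining dRP, then separate the strands by 20% urea-PAGE.

For each lane, divide the 5′-phosphate signal by the sum of the 5′-phosphate and dRP signals, and correct for the blank. Compare batches where release still rises in proportion to enzyme, since complete conversion would conceal partial damage. Consistently lower release from the thawed stock then indicates reduced lyase activity.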